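Something nominally turned off often keeps part of its activity, and a responsive system can make a large effect out of that part.

Speech researchers use software to remove the natural variation from vowels that speakers hear through headphones. Even when it is set to remove everything, about half can remain, probably through tracking and filtering errors. Speech corrections that continue may then be wrongly declared independent of hearing.

Likewise, fibroblasts immortalised with large T protein are often assumed to lack the damage regulator p53. Yet severe, lasting DNA damage can still induce its target genes, probably because p53 is merely restrained. In both cases, an unmeasured "off" is taken for absence.

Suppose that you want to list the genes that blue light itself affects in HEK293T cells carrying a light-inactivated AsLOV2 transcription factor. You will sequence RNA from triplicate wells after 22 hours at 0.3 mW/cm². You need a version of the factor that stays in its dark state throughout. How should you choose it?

Any locking mutation is another nominal "off", and whatever escapes it will be credited to something else. The mutation corresponds to the software setting or large T, and the long exposure to the sustained damage. If the factor still responds, its targets will wrongly enter your list of general light effects.

The conventional C450V can still switch about twentyfold overnight, against about 150-fold for wild type, and so can the lit-state mutant I532E/A536E. The cause is unsettled and results differ between labs, so verify your choice.

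1. Make Q513L first (full-length phototropin numbering), since it can abolish the response.
2. Before sequencing, test it, the parent and the factor lacking AsLOV2 on a fluorescent reporter, lit and unlit, at the planned intensity and duration.
3. Subtract plain-cell autofluorescence, then divide dark by light.
4. Proceed only if the ratio is near one and the output resembles the parent's in darkness.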